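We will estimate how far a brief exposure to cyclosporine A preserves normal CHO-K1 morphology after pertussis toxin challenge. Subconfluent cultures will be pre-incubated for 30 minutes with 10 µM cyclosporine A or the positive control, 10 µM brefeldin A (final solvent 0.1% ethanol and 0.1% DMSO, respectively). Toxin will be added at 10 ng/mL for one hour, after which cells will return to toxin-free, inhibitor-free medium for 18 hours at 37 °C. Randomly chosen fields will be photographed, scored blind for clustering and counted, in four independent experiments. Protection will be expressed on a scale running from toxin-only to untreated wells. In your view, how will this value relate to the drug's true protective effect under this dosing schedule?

Following the toxin through, it binds and enters during the challenge hour, travels through the Golgi to the endoplasmic reticulum, and releases its active subunit into the cytosol, where Gi modification eventually produces clustering. Your medium change removes free toxin but leaves whatever is bound or internalised. That remainder could resume its journey as the drugs wear off. Brefeldin A reverses quickly, while lipophilic, cyclophilin-bound cyclosporine A probably lingers longer.

This could reduce protection considerably compared with continuous treatment. However, you are asking what a brief exposure achieves, so any intoxication after washout belongs in the result. It also cannot shift your scale, which is anchored to toxin-only and untreated wells. Weak protection by brefeldin A would not by itself mean the assay had failed.

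The solvents could mimic protection if they hindered uptake or thinned the cultures enough to reduce clustering. At 0.1% for about 90 minutes, followed by 18 hours in fresh medium, either effect should be negligible beside the toxin response. Your counts would also reveal substantial cell loss, and matched vehicle wells are an easy confirmation.

I would expect the value to be a fair estimate of cyclosporine A's true protection of morphology under this schedule, without an important bias in either direction. Report it as protection at 18 hours after a 30-minute pretreatment and one-hour co-exposure, bearing in mind that it is not the percentage of toxin entry blocked.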